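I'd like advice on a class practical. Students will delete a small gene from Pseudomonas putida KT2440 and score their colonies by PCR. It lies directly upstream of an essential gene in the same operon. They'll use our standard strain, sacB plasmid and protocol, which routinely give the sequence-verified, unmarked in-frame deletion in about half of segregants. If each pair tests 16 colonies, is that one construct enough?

It is. Ahead of essential genes, a dispensable gene sometimes resists in-frame deletion, judging from bench experience at a single P. aeruginosa locus, and that justifies adding a co-oriented cassette design for an untried target. Your exact allele already comes out readily in this strain. It therefore leaves enough downstream expression for growth and is common enough to find without selection. Hand out the one plasmid, have the students isolate integrants and plate on sucrose, and let each pair screen its 16 colonies as planned.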